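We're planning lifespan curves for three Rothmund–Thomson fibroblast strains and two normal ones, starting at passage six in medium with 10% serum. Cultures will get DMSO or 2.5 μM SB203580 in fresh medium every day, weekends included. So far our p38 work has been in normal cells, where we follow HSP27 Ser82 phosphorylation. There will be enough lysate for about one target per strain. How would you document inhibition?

Most people would worry about the drug running down over such a long experiment, but your daily changes take care of that. I'd think harder about moving a second-hand measure of kinase activity into new cells. When several routes converge on a marker, closing one lowers the signal only if that route supplies much of it, and its share can differ between strains.

Your route runs from p38 through MK2 to HSP27, but other kinases can reach Ser82 too. In normal fibroblasts SB203580 reduces the band. In Rothmund–Thomson fibroblasts it can remain at full strength although p38 is blocked. This rests on limited, qualitative evidence, and its cause hasn't been identified. If you spent your lysate on that blot, you could mistake a working treatment for a failure and increase the dose needlessly.

Make total MK2 your one target, since p38 acts on it directly. Harvest a DMSO and a drug culture of all five strains early, while they are cycling, because senescence can push p38 activation either way. Run the gel to spread out 45–50 kDa, with a loading control well clear of it. Cells given 30 μM anisomycin for 45 minutes should show you where the slower, activated form runs.

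Look first for a doublet in the DMSO lane, as you can conclude nothing without one. If the upper band persists in drug, check your stock and dosing. If it vanishes and leaves the lower band, you have documented inhibition.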